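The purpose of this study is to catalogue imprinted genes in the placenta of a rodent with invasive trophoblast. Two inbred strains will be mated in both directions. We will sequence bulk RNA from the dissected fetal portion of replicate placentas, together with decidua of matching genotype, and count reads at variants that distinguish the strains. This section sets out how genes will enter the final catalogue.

Dissected placenta retains maternal cells from the invasion front, and these differ from average decidua. Their specialized transcripts are diluted in the decidual reference but travel with the fetal sample, adding maternal alleles in both crosses. A biallelic gene reads (1 + f)/2 maternal when the mother supplies a fraction f of its transcripts, so f = 0.6 gives 80%. Such genes can stay biased after correction restores the genome-wide ratio to 50:50.

1. We will score each autosomal gene as one strain's allele share when inherited from the mother minus its share when inherited from the father.
2. We will compute r as decidual expression divided by fetal-sample expression. Presumed biallelic genes score about c × r, which lets us estimate contamination c and subtract c × r throughout.
3. Candidates will need a significant, replicated absolute score of at least 0.4. We will remove genes with r above 3 and novel genes enriched in blood, then retest novel maternal calls with our highest c and a cutoff of 0.7.
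4. We will compare survivors with validated imprinted genes. An overwhelmingly maternal set that seldom lies near parent-specific methylation suggests leftover contamination, although some imprinting needs no methylation.
5. We will map every candidate by in situ hybridization or spatial single-cell data, because passing those filters does not make contamination unlikely. Signal in maternal cells beside invasive trophoblast makes the bulk ratio uninterpretable, even if trophoblast expresses the gene too.
6. The deciding measurement will be allelic bias in cultured trophoblast, in cells of verified fetal genotype, or after embryo transfer into genetically distinguishable mothers.

Novel maternal candidates lacking that measurement will stay outside the catalogue. We will describe them as maternally biased in tissue, through either interface cells or imprinting, with trophoblast allele usage unresolved. Maternal cells cannot generate paternal bias, and maternal X-linked expression is expected in rodent trophoblast.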